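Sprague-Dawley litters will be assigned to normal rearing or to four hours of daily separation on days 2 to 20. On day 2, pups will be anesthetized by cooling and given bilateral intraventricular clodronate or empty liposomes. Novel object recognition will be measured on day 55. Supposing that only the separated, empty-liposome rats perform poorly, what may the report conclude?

Comments: The one impaired group would have had two sets of experiences, the intended stress and a control procedure that engages the same cells. Where a sham is a challenge in its own right, injury may require the pair. Eliminating the responding cells can't distinguish that from injury by stress alone, since it blocks both routes.

Cooling, injection and liposome uptake all accompany separation here. To conclude that separation impairs recognition through microglia could thus be an overstatement, and the whole deficit might be absent in rats that were never dosed. Empty liposomes can modify microglia at day 2, though this rests on little evidence and their contribution to a deficit is hypothetical. Clodronate may be protecting against something the protocol helped bring about. I suggest these steps.

1. With the present groups, report only that separation impaired rats given empty liposomes and that depletion prevented this. State that the deficit may require the liposomes or the procedure.
2. To claim more, run saline and uninjected groups alongside the others, under both rearing conditions.
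3. Estimate the separation effect for each treatment and sex, and compare the estimates using interaction contrasts with confidence intervals.
4. Read a deficit unique to empty liposomes as suggesting a vehicle interaction, and one shared only with saline as implicating the procedure. A similar deficit in all three controls, reduced by clodronate, supports the broader claim.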